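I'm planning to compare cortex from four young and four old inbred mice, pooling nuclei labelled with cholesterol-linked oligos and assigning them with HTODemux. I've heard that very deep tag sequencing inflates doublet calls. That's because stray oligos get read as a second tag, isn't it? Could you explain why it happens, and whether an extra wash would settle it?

Each nucleus yields counts from its own tag plus some background. With CellPlex-labelled lung tumour cells, excess depth does make HTODemux call singlets doublets; your nuclei need their own check. Your explanation is plausible, though the fault could instead lie with untuned thresholds in high-background libraries, so don't count on washing. Run HTODemux and demux_tags on identical barcodes with 1%, 10%, 50% and all tag reads. If only HTODemux's doublets keep rising, switch, checking for excess unassigned nuclei and implausibly few doublets for your loading. Order further reads only while assignments keep improving.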